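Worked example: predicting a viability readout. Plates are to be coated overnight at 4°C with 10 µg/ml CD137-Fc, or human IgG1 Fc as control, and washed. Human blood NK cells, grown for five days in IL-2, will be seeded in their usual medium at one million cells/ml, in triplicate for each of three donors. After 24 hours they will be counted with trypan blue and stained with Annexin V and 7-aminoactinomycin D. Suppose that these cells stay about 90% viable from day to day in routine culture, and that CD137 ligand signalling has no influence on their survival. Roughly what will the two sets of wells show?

My starting thought is that, if CD137 ligand signalling does nothing, both sets should stay near 90% viable. But if that prediction failed while the test and control wells agreed nicely, I would look at what they share that routine culture lacks, and that is a surface coated with Fc.

Most human blood NK cells carry CD16, which binds clustered IgG1 Fc. A plate coated at 10 µg/ml offers just such an array, whether from the control protein or from the fusion, assuming its tag is the usual unmodified human IgG1. These cells have also spent five days in IL-2, which primes them to undergo apoptosis when CD16 is crosslinked. I would expect activation, degranulation and then death within the 24 hours. The Fc control cannot reveal this by comparison with the fusion, because it delivers the same stimulus.

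Could the effect be too small to matter? CD16 shedding, a CD16-negative subset and competing IgG from any human serum would limit it. Still, immobilised Fc binds with high avidity, and continued IL-2 would not reliably protect the cells, so I think substantial death is likely.

I therefore expect both sets to fall well below 90% viability, as a rough estimate to 40–70%, with considerable donor variation. Both should show more Annexin V-positive cells, some also positive for 7-aminoactinomycin D, and lower live counts, although trypan blue will miss early apoptosis. The two sets should be broadly similar, and any gap could reflect different Fc density or orientation. I would add uncoated or albumin-coated wells to show the true baseline, and test CD137 itself with an Fc-free or Fc-silenced protein and its matched control.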